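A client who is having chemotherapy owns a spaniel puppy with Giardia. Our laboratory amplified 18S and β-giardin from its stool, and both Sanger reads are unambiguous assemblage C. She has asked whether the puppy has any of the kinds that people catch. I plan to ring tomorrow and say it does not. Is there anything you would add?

Giardia PCRs can amplify one assemblage while missing another in the same stool, and both of yours often miss B. Clean, matching reads therefore establish C without excluding a zoonotic co-infection. Tell her the answer is undetermined, and advise continued hygiene precautions. Request glutamate dehydrogenase sequencing, ideally with A- and B-specific PCRs checked on known mixtures. Any reliable A or B result means potentially zoonotic carriage. Say "none detected" only after assays able to reveal both in mixtures have worked. If they fail, the question stays open.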